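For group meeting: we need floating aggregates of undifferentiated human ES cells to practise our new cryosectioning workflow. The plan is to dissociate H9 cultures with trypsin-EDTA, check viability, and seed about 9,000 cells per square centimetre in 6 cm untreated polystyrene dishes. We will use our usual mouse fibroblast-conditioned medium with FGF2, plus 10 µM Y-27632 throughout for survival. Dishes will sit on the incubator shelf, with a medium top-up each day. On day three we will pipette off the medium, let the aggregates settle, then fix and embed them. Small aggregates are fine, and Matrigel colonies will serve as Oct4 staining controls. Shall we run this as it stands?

Single human ES cells survive poorly after trypsin, but continuous Y-27632 largely addresses that. The density gives roughly 190,000 cells per dish, which is sparse but adequate when small aggregates are acceptable. Some differentiation could begin in suspension, although three days in conditioned medium with FGF2 should leave plenty of Oct4-positive cells, and the Matrigel colonies will check the stain.

The harvest also assumes that surviving cells will be floating. Untreated polystyrene is usually adequate for embryoid bodies made from clumps, but it still adsorbs protein. Fibroblast-conditioned medium contains secreted matrix proteins, including fibronectin and laminins, which can coat the dish. ROCK inhibition also promotes the attachment and spreading of dissociated ES cells, even on marginal surfaces. At this low density and without agitation, single cells will settle onto the plastic before most meet a neighbour.

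Together, these conditions could produce healthy, undifferentiated cells attached to the bottom. Daily top-ups would supply more matrix protein without dislodging them. Collecting the medium on day three would then yield few aggregates, or mostly clumps of dead cells, and the result could easily be mistaken for poor survival. Neither the initial viability check nor the staining control would warn of this.

Attachment is not certain, but it is likely enough that the plan should not run unchanged. Replace the untreated dishes with ultra-low-attachment or poly-HEMA-coated ones, keeping the medium and Y-27632 as they are. On day one, swirl a dish under the microscope to confirm that aggregates are forming and moving freely. With that change, there is a good prospect of enough small aggregates for sectioning practice.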